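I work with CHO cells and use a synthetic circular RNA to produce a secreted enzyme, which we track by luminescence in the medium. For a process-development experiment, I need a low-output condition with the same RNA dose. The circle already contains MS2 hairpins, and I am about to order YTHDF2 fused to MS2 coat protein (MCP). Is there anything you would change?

Picking a known circle-decay factor is the usual approach, but it overlooks stronger repressors. YTHDF2 may not even halve output, judging from plasmid-derived circles. Order CNOT7 and DCP1A fusions instead. Tethered, they can remove about nine-tenths or more without needing a cap or tail on the target. Let measurements decide, because catalytic roles predict repression poorly. Deliver each as capped, tailed mRNA, normalize freshly secreted signal to a hairpin-free reference circle at 48 hours, and divide by the Flag-MCP value. Evidence is limited to human cells, so confirm the strength in CHO.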